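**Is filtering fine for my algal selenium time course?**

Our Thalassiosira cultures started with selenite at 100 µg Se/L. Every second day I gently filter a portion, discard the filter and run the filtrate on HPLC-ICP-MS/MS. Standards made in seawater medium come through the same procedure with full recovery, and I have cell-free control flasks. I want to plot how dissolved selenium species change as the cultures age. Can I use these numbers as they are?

Yes, ordinary filtration suits this measurement.

Extra preparation matters when you extract selenite-grown cells and call the result intracellular. In that case, selenite on cell surfaces and in trapped medium gets counted with the cell contents. Plain saline can leave some behind, so you would harvest by centrifugation and wash three times with saline containing 25 mM phosphate.

You discard the cells and analyse the filtrate. Anything attached to them has left the dissolved pool and is correctly excluded from your result. There is no cell extract to contaminate, and a phosphate wash would have no purpose. Your recoveries also indicate that the procedure is not removing the dissolved compounds you tested.

Keep the filtration gentle so that cells do not burst, calibrate in matching medium and subtract your procedural blank. Then plot each species against time beside the cell-free controls. Label any decline as loss from solution, since these measurements alone do not say where the selenium went.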